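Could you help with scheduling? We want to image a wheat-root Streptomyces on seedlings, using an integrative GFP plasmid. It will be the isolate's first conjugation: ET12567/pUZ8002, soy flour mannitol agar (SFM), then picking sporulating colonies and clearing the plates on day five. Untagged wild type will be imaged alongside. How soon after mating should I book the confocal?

Hyphal autofluorescence would be the usual concern, but your wild-type comparison covers it.

Your calendar, though, hangs on a step never tried in this organism. Conditions inherited from other strains can fail outright, and trying alternatives one after another costs a full round each. SFM can give no exconjugants from an isolate that grows well on it, for unknown reasons, so you could reach your booking with nothing to image.

Put the alternatives into round one. Mate on both casein starch agar and SFM, each with 10 mM MgCl₂, since the agar alone may decide whether anything appears. Add the methylating donor S17-1, which sometimes raises yields over tenfold. Allow 14–20 hours before the overlay and at least ten days afterwards. Late, shiny colonies without spores may be your tagged strain, so budget roughly another week to restreak them on selective agar without added magnesium or calcium. Pencil in seedling inoculation for week four at the earliest, and book the microscope once PCR confirms integration.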